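A veterinary microbiologist would naturally assume that a normal drug-target gene means a susceptible bacterium. But Mycoplasma bovirhinis often carries a second, divergent version, which primers designed from the reference strain miss. A mutation associated with low susceptibility may lie only there.

Likewise, someone culturing intestinal worms might take a negative endotoxin test to exclude bacteria. Mycoplasma lack the surface molecule that it detects, and so go unnoticed. In both cases, a test for the familiar version is mistaken for a test for every version.

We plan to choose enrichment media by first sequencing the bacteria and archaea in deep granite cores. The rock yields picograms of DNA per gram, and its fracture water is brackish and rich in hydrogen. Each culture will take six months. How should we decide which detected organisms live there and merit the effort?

The customary answer, deleting published contaminant genera, also asks one screen to recognise a varied class, and unfamiliar members will slip past it.

| Screen | Recognises | Overlooks | False verdict |
|---|---|---|---|
| Reference primers | Usual gene | Divergent version | Susceptible |
| Endotoxin test | Endotoxin-bearing bacteria | Mycoplasma | Uncontaminated |
| Contaminant list | Common bacterial contaminants | Archaeal contaminants | Resident |

You could therefore spend six months feeding a methanogen that was never in the granite.

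**What to know:** Extraction blanks can yield methanogens and other archaea, which lists drawn from bacterial research omit. An unlisted organism isn't shown to be native just because hydrogen would suit it.

**What to do:** Sequence field, drilling-water, extraction and no-template controls with every primer set, including one that detects archaea. Compare exact variants before filtering. Choose media for those that recur in cores, are absent from controls and reappear in an independent extraction.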